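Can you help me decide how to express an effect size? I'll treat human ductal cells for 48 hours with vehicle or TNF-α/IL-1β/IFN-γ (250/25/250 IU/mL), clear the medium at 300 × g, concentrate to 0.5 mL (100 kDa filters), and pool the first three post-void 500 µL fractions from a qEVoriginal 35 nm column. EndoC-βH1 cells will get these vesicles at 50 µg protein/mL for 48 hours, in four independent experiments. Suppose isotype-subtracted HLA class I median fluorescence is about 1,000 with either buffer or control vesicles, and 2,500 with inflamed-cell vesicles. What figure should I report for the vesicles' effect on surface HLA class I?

The arithmetic is simple, so the main question is whether the increase belongs to the vesicles. IFN-γ is a potent inducer of HLA class I, and your buffer and control vesicles do not test for its carryover. Size exclusion was established on fluids such as plasma, and relies on contaminants being small and soluble. Your cytokines fit that description, at roughly 17 kDa for IL-1β, 35 kDa for dimeric IFN-γ and 51 kDa for trimeric TNF-α. The filter should pass much of them, and the remainder should elute well after your three early fractions.

As a rough estimate, 0.5 mL of retentate at the original concentration holds 125 IU of IFN-γ. If 0.1 to 1% reached the pool, you would have about 0.1 to 1 IU before dilution onto cells. A response this large would probably need several IU/mL or more, requiring substantial filter retention or poor separation. That makes free cytokine an unlikely main explanation, although cytokine-containing medium processed without cells would check it directly. Cytokine bound to vesicles could contribute, but that would be part of how the preparation acts.

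I would also consider whether the antibody is detecting ductal HLA on vesicles stuck to the beta cells. They would need to deposit one and a half times the cells' own surface complement. Control vesicles should also carry HLA class I, yet add nothing detectable at the same protein dose, so even severalfold richer vesicles are unlikely to explain the whole shift this way.

I would report a 2.5-fold increase in isotype-subtracted surface HLA class I median fluorescence relative to control vesicles, equivalent to a 150% rise, at 50 µg protein/mL for 48 hours. Give the geometric mean of the four within-experiment ratios with its confidence interval, attribute it to the vesicle preparation from cytokine-treated ductal cells, and note that control vesicles matched buffer.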